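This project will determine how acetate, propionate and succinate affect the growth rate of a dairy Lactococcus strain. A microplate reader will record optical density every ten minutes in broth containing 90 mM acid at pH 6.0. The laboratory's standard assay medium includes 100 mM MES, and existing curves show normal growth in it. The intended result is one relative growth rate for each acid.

The primary analysis will ask whether each acid's effect depends on MES concentration. Normal curves in MES alone cannot settle this, because a tolerated buffer may magnify or reverse the response to an acid. The limited evidence concerns phosphate and endpoint turbidity, so MES will be checked directly.

Each acid and an acid-free reference will be crossed with 0, 10, 50 and 100 mM MES, using three independent precultures and cell-free wells. Complete media will be adjusted to pH 6.0 and checked after sterilization. Parallel wells will supply pH at the end of exponential growth.

Rate will be the exponential-phase slope of ln(blank-corrected OD) against time. We will fit rate against acid, MES and their interaction, blocking by preculture, and divide rates by the reference at the same MES level. Separate NaCl wells will match each acid's ionic strength, which will be modeled separately.

A single relative rate will be reported, from the weakest buffer holding pH within 0.3 units, only if neighboring levels agree. Otherwise, all levels will appear alongside measured pH, with drift considered as an alternative explanation.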